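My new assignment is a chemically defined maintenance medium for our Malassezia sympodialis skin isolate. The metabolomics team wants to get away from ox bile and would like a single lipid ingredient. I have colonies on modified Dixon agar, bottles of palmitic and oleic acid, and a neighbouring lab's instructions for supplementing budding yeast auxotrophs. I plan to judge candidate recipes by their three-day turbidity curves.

Before ranking lipids, I need a carrier that lets the cells use them. The neighbours use Brij-58. It works for Saccharomyces synthase mutants, yet lipid-depleted M. furfur and M. pachydermatis won't grow in it on either of my acids, even at 1 mM. Both grow efficiently when 1% Tergitol NP-40 replaces it. Copying the instructions could make me discard a perfectly good nutrient.

That knowledge comes from a single strain of each, and may not extend to M. sympodialis. My first plate will therefore have four conditions: each detergent at 1%, with and without 1 mM palmitic acid. I'll add these from warmed, filtered tenfold stocks and match each with an uninoculated blank.

Lipid brought along from Dixon agar or Tween could make Brij look marginally adequate. I'll harvest into water and starve for three days at 33°C, checking recovery in Dixon medium because I don't know how this species tolerates starvation. If Tergitol gives growth with palmitate and none without, and microscopy confirms cells rather than aggregates, I'll build the medium around it.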